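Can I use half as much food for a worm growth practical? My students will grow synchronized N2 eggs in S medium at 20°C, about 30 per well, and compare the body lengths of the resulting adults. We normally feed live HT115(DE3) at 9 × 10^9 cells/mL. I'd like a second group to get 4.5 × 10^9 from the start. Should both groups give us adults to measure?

Your bacteria are alive, which leaves plenty of room for a twofold cut. Halving becomes a concern with heat-killed E. coli in liquid, where it can put C. elegans larvae into dauer even though the full amount supports normal growth. Live food takes something like a 30- to 40-fold dilution before dauers appear. Both figures are working knowledge rather than a charted dose response, but your dilution is nowhere near the one for live cells. Expect adults in both groups, and start the eggs on the two concentrations as planned.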